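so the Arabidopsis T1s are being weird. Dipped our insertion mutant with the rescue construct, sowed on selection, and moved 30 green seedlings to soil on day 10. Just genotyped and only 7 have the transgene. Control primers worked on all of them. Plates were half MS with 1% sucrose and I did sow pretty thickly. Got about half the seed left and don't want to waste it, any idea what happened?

Most likely the other 23 were escapes. Thick sowing reduces each seedling's exposure to the drug, and sucrose keeps sensitive ones green longer. Also check the mutant's own marker: SALK lines carry kanamycin resistance (often partly silenced), SAIL lines usually Basta, and GABI-Kat sulfadiazine. If that matches your construct, background resistance becomes the main suspect.

Before using more T1 seed, sow undipped mutant, wild type and a resistant control thinly on fresh plates. If both mutant and wild type die, blame the original conditions. If only the mutant survives, it's the background, and if both survive, replace the drug stock.

For the rest, omit sucrose and spread about 1,000 seeds per 150 mm plate in 0.1% agarose. Usual levels are 50 µg/mL kanamycin, 15 to 25 µg/mL hygromycin or 10 µg/mL glufosinate. Pick plants with true leaves and roots growing into the agar, since green cotyledons alone mislead. If the markers clash, use any seed fluorescence marker on the construct, or PCR pooled leaf samples with construct-specific primers.

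Keep your seven positives, and retest a few negatives beside one, because control primers don't prove the transgene PCR is robust. Seven independent lines may well be enough to show rescue, so you might not need the remaining seed.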